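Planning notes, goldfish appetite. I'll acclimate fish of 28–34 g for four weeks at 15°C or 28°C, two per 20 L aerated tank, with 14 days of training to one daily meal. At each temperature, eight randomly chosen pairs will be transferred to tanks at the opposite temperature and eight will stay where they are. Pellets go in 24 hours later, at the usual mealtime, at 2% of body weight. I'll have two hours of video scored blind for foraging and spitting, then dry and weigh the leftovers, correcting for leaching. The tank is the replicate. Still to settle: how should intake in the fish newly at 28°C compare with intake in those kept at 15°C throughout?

Let's start with what warming does to a goldfish. Metabolism and gut emptying speed up roughly twofold per 10°C, so a 13°C rise gives us something like two to three times the rate. Most of that effect needs no acclimation. By mealtime, the warmed fish will have spent a day burning more fuel and clearing their previous meal faster, which should make them hungrier.

Against that, we have the shock of being netted and abruptly warmed. To reverse the result, stress would have to cancel a substantial rise in appetite and still be doing so 24 hours later. Goldfish are unusually tolerant of temperature change, 28°C is below the lethal range even for fish acclimated to 15°C, and aeration covers the extra oxygen demand. Trained fish also usually resume feeding within hours of handling. We might therefore see less intake than in fully warm-acclimated fish, but probably not less than in cold ones. Netting the stay-put pairs and returning them would even out the handling.

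We should also ask whether the food runs out. A pair weighs about 62 g, so 2% is about 1.2 g of pellets. As a rough estimate, goldfish at 15°C might take around 1% of body weight in a meal, while warm fish could finish the lot. That would compress the difference, but erase it only if the cold fish also cleared their ration. The training meals will show us whether they do, and we can raise the test ration for everyone if so.

We should expect the fish newly at 28°C to eat more than those kept at 15°C, plausibly one and a half to two times as much, with more foraging on the video. Where a tank has no leftovers, we should read its intake as a lower bound on appetite.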